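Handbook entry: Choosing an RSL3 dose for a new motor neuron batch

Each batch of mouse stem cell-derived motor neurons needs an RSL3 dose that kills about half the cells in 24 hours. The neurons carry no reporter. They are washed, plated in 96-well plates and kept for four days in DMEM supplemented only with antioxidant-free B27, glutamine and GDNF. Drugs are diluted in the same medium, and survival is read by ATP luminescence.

1. Read the recipe first, because β-mercaptoethanol can hide RSL3 killing even when the B27 lacks antioxidants. Neither our culture medium nor our diluent has a thiol additive, so a single ordinary titration is appropriate.
2. Apply twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours. This wide span should capture both plateaus.
3. Include vehicle wells and cell-free blanks, which define full survival and background. Percent viability is 100 × (treated − blank) / (vehicle − blank).
4. Add 1 µM ferrostatin-1 to a duplicate series, and stain sister wells with BODIPY-C11. ATP loss alone does not identify ferroptosis, so look for rescue and dye oxidation.
5. Fit the curve and take the concentration giving half viability as the batch's dose. It can be used as measured, since there is no added thiol to shift it.

Laboratories disagree about protection by β-mercaptoethanol. If you ever adopt a recipe containing it, check its effect by titrating with and without it.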